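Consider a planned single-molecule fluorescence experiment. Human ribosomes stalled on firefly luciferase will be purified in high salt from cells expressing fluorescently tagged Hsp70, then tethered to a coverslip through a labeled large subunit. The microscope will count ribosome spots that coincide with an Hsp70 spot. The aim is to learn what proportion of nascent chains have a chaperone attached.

Salt-washed human luciferase complexes carry Hsp70 that crosslinks to the ribosome itself, at eL24, and amounts to roughly a fifth of a molecule per 60S at all chain lengths. A ribosome is much smaller than a diffraction-limited spot, so this Hsp70 and one on the chain would look identical.

The coincident fraction thus has three contributions: chain binding, ribosome binding and chance overlap. Shifting one image relative to the other estimates only the last. To estimate the last two together, remove the chain from the experiment by imaging chain-free 60S from the same cells, with the same wash and surface density. Free 60S is the appropriate blank because these complexes shed most of their 40S, which you can verify by blotting for both subunits against intact 80S.

Of the three contributions, chain binding is the one expected to change as luciferase emerges and folds. It follows that you should count several lengths and look for a varying excess over the blank. Since the optics cannot place that excess, map the contacts by crosslinking mass spectrometry on the same preparations.

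If coincidence is constant and Hsp70 links only to ribosomal proteins, score the spots as presumptive background and do not convert them into a percentage of chains.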